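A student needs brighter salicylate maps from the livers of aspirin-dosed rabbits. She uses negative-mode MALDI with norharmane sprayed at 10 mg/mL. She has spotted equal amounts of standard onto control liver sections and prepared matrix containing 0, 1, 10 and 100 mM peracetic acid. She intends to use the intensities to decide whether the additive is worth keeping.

**What will she probably conclude?**
She will reject it, because 1 mM changes little and 10 mM or more reduces signal. Her series skips the narrow benefit near 5 mM.

**What should she run instead?**
Because the exact optimum is uncertain, she should spray 0, 2, 3.5, 5 and 7 mM over triplicate spotted sections, dividing each mean at m/z 137.02 by the additive-free mean.

**How should she choose?**
She should examine crystals on the liver by polarized light, since fine, uniform coatings accompany stronger signal. She needs that appearance and a gain exceeding scatter, with ties going lower.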